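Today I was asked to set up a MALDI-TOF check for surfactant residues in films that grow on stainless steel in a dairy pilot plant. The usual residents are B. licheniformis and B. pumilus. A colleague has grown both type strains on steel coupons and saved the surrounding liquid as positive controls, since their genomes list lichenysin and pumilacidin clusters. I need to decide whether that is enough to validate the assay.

Carrying a cluster does not guarantee a lipopeptide peak, even in a type or laboratory reference strain. Both of these type strains can come up negative, so I could waste weeks adjusting a sound assay. My first purchase must be chemically confirmed producers to process beside them.

The saved liquid is also a weak test. Pumilacidins mostly stay with cells, while bacillibactin commonly turns up in liquid and says nothing about surfactant recovery. I'll extract the films with 50% acetonitrile containing 0.1% trifluoroacetic acid and measure the liquid separately. For pumilacidin, I want the 14 Da ladder around m/z 1050–1150, supported by adducts, fragmentation and clean medium and coupon blanks.

Before calling any strain negative, I'll try LB, tryptic soy and glucose–glutamate media over about 8–72 hours, check the producers, and verify identity by protein fingerprint. Even then, I can only claim nondetection under those conditions.

The evidence comes from few strains and may not transfer to steel, so I'll test the producers and our plant isolates on coupons too.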